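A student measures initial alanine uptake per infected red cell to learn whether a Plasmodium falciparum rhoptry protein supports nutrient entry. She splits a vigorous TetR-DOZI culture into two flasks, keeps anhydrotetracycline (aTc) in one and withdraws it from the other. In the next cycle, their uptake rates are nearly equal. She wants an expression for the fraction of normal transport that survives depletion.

Both flasks contain engineered parasites, so neither establishes normal transport, however vigorously they grow.

Call the unmodified parent's rate N. Tagging, selection and imperfect aTc rescue multiply it by B, giving NB. Withdrawal multiplies that by W, giving NBW. Her comparison yields NBW/NB = W, so B vanishes. Equal rates therefore fit two defective cultures as readily as two normal ones.

She must measure N in stage-matched parent cells, confirm that aTc leaves it unchanged, and divide each flask's rate by N. This recovers B and the surviving fraction she wants, BW.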